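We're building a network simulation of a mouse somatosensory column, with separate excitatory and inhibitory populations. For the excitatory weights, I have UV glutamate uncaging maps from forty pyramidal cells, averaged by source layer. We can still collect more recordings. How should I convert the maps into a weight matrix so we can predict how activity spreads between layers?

First, collect maps with parvalbumin (PV) interneurons silenced, and build the weights from those. Uncaging makes PV cells fire early, apparently vetoing spikes in nearby excitatory cells. Your existing maps thus already contain inhibition, which your simulation would apply again. Perhaps a third of the input is missing, unevenly by layer, so global rescaling will not work.

Express eNpHR3.0 across the grid in PV-Cre mice. Record each map with and without 593 nm illumination spanning −7 to +60 ms around the flash, after confirming that it stops PV spikes. This avoids the epileptiform bursts of GABA-A blockade.

At each site, calculate input as the summed EPSCs starting at 3–25 ms minus spontaneous rate × mean amplitude × 0.022 s. Average by source layer, then divide by the excitatory spikes evoked per flash in that layer, measured under the same yellow light.

Treat these weights as lower bounds, since some inhibition remains and axons are cut. Little evidence establishes the bias's size, so report your own silenced-to-control ratios and test the model's sensitivity to them.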